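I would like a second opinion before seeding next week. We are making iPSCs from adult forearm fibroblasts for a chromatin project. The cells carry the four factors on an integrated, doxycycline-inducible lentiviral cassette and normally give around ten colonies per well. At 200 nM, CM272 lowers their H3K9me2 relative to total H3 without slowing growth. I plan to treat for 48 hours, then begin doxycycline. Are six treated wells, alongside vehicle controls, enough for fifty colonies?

Yes, six wells should be enough. CM272 threatens a run when the factors come from a replicating RNA vector such as Sendai, where the interferon response it induces is the likely reason colonies can vanish. Your factors come from an integrated cassette, which needs no RNA replication, and the drug does not alter lentiviral transgene expression. Go ahead as planned.

Keep the dose at 200 nM, since you have already confirmed that it lowers the mark while preserving growth. Treat for the 48 hours immediately before induction, and add doxycycline as you remove the drug. Leave no gap, because H3K9me2 returns within two days of withdrawal. Seed the vehicle wells from the same donor and transduced batch.

Around day 30, count alkaline phosphatase-positive colonies, divide by cells seeded, and compare the two arms. Your baseline alone predicts about sixty colonies from six wells, and the drug may roughly triple that. Keep your usual picking dates, because the extra colonies will not appear any sooner.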